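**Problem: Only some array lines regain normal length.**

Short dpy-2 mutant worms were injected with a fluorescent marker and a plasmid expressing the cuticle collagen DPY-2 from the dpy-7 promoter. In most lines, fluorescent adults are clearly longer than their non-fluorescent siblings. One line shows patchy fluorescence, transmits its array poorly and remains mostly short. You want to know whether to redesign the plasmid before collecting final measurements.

**Diagnosis:** Look first at what the plasmid encodes. Promoter redesign matters when a Smad is expressed from dpy-7 or rol-6, since these can fail to restore length despite hypodermal activity. That situation calls for elt-3, and for testing alongside pharyngeal drivers before ruling out the tissue. Here the product is a cuticle collagen, so a collagen promoter is appropriate. The odd line most likely has an unstable, highly mosaic array.

**Action:** Keep the plasmid and measure as usual.

1. Maintain several independent lines, picking fluorescent larvae so that adult size does not influence your choice.
2. Synchronize them at 20°C, and measure at 96 hours after egg laying and again around 120 hours, once all animals are laying.
3. Work out 100 × (fluorescent mean / non-fluorescent mean − 1) separately for each line.
4. Report the weak line with the others, noting its poor transmission.

**Check:** Results with these promoters are not uniform across laboratories. Confirm yours by comparing the gains with those from dpy-2 under its own promoter.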